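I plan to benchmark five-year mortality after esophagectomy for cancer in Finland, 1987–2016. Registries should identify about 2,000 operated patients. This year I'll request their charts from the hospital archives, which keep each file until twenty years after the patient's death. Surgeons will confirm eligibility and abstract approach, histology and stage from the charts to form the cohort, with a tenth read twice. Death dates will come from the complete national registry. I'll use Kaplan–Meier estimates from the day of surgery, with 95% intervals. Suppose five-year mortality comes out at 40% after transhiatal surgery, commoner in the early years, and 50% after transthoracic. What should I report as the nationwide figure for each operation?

Let's ask what Kaplan–Meier was built for: a cohort enrolled at the start, whose membership doesn't depend on what happens afterwards. Our death dates are complete, but we only enrol someone if their chart still exists, and charts are destroyed twenty years after death.

Now we draw the timeline. For a request in the mid-2020s, everyone who died before about 2005 has lost their file. A patient operated on in 1992 who died in 1994 disappears, while one operated on the same day who lived until 2010 stays. For operations from 1987 to about 2000, we lose essentially every five-year death, and the remaining patients show 100% five-year survival. The next five years are partly affected.

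Is that enough to matter? Suppose, for illustration, that 60 of 100 patients died within five years and 33 of those charts are gone. We would see 27 deaths among 67, or 40%. With over half our calendar period affected, losses on that scale are plausible. Both operations will look too good, and transhiatal more so because it was commoner early. That could create the whole ten-point gap or conceal a reverse one. Double reading and confidence intervals cannot restore missing patients.

So we should report neither 40% nor 50% as the nationwide figure. Both are underestimates, and we can't correct them from those numbers alone. We should define the cohort from the registries, link everyone to death dates, and classify approach from procedure codes or surviving theatre records. If those can't distinguish the operations, we report overall registry mortality for 1987–2016 and restrict approach-specific figures to surgery within twenty years of chart retrieval, labelled with those years.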